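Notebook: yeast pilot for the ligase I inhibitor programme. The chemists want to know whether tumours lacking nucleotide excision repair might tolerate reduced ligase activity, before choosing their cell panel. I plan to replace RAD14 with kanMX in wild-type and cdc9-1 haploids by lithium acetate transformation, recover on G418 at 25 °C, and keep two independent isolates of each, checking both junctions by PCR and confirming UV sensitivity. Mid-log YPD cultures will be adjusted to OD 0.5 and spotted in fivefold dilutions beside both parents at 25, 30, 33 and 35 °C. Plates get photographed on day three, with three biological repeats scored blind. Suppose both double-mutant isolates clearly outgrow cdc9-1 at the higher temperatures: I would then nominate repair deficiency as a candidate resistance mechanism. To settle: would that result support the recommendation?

Let's ask what could make a double mutant grow better. The hoped-for explanation has a plausible basis: excision repair creates nicks that need sealing, so removing Rad14 might reduce demand on a struggling ligase. However, our cells are unirradiated, and Okazaki fragments require roughly tens of thousands of ligations per cycle. Removing background repair probably saves very little by comparison, so strong rescue should make us consider other explanations.

Could we have picked up unrelated suppressors? Transformation usually includes a heat shock, and cdc9-1 cells are under pressure to improve. Still, recovery at 25 °C limits selection, and agreement between independent isolates makes chance suppression less likely. Junction PCR and UV sensitivity adequately establish the knockout, while the wild-type pair would expose a general improvement in heat tolerance.

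The harder problem is that we are using temperature as a stand-in for inhibitor dose. The cdc9-1 allele encodes a heat-sensitive protein, whose remaining activity depends on how much is made, folded and degraded. If deleting RAD14 raises that functional pool even modestly, through altered expression or a stress response, both isolates would reproducibly outgrow their parent. They would have regained ligase activity without becoming any more tolerant of its loss. None of our controls separates those possibilities, and rescue of an unstable mutant protein may say little about a drug acting on normal human ligase I.

I am fairly confident that the result alone would be too ambiguous to guide the panel, although I cannot say which explanation would prove correct. We should run the pilot but hold the nomination for two additions. First, we should blot for Cdc9 in cdc9-1 and the double mutants at the rescuing temperatures. Second, because equal abundance does not guarantee equal activity, we should repeat the comparison with wild-type Cdc9 progressively depleted at constant temperature, for example using an auxin degron. Better growth at matched, reduced ligase levels would justify nominating repair deficiency as a candidate.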